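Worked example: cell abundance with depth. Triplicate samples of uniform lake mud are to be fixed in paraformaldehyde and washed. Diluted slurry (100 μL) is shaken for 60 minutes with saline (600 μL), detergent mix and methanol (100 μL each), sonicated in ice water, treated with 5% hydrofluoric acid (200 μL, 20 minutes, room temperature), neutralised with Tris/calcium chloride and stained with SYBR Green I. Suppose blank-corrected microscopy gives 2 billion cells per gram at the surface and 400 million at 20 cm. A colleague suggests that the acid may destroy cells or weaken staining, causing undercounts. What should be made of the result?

The acid exposure is milder than the stock concentration suggests. Adding 200 μL of 5% acid to 900 μL gives about 0.9%, applied briefly to cells that are already fixed. This attacks fine silicates that hide cells and bind dye. Tris then restores the pH and calcium removes free fluoride, so SYBR Green does not have to work in acid. Some cell loss is possible, but the treatment generally makes cells easier to count.

An equal fractional loss would cancel between depths, but it need not be equal, and blanks cannot reveal it. Buried cells may be smaller, dimmer or more firmly attached. To create the whole difference, however, detection at 20 cm would have to be one fifth as efficient as at the surface. With uniform mud, acid consumption and mineral masking should be similar, so a bias that large is unlikely.

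The gram itself may also differ, because deeper mud usually holds less water. On a wet-mass basis, compaction puts more solids and attached cells into each deep gram, which would tend to understate the decline per unit of solids. The mass basis should therefore be stated.

The result supports a real, roughly fivefold decline, or 80%, from 2 billion to 400 million cells per gram, consistent with the depletion of readily usable organic matter during burial. The absolute counts may be somewhat low, as with any sediment extraction, but the acid step gives no good reason to reject the trend.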